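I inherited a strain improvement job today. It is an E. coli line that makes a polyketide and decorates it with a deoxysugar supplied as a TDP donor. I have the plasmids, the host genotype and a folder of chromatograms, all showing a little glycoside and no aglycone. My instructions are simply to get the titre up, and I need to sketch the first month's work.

My instinct is to blame the synthase, since nothing is waiting for a sugar. But that presumes polyketide output survived the addition of the sugar genes. It could have crashed, and these traces would look just the same.

So I first need a matched strain without those genes. I'll calibrate both compounds, check recoveries, and divide my producer's moles of glycoside plus aglycone per litre by that strain's aglycone. That is R, and 1/R is my rough headroom.

If R is near one, my instinct stands. If it is tiny, the month goes to deleting rmlC, wecDE and vioAB, whichever are present, while keeping rmlAB. I should confirm that my sugar comes from TDP-4-keto-6-deoxy-D-glucose and needs none of the deleted enzymes. The prize could be tenfold, so I'll include further 1:10 and 1:100 dilutions.

Extra sugar gene copies follow, then synthase tuning. I won't count on lighter expression helping.

The precedent is thin and unexplained, so I'll trust only absolute glycoside titres from biological triplicates against each parent, recalculating R as I go.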